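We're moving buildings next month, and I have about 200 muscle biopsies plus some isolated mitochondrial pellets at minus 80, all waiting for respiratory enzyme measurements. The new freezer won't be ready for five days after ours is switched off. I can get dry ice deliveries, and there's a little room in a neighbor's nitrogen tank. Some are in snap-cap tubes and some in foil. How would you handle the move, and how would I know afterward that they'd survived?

I'd use dry ice, which holds these enzymes well for five days, and put the most irreplaceable biopsies in the nitrogen tank.

- Use vapor phase only, since snap-caps can admit liquid and burst. Otherwise, transfer frozen into prechilled cryovials.
- Bag and box everything, including foil, and bury it in thick, vented chests somewhere ventilated.
- Allow roughly 5 to 10 kg per chest daily, top up every day, and book two spare days.
- Unload once the new freezer has held minus 80 overnight.

Your best evidence of survival is a temperature logger in each chest staying below about minus 70. Also split a few expendable samples between nitrogen and dry ice, then compare complexes I and IV and citrate synthase in one run. Citrate synthase alone is too robust to reveal damage.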